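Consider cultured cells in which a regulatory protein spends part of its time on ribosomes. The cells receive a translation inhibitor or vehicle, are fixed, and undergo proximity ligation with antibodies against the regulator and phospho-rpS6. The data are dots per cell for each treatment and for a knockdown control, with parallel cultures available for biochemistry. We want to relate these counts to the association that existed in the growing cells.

A specific dot arises when both epitopes are close together at fixation and are successfully detected. As a simple model, write D = B + kA, where D is the mean count, B is background, A is the number of regulator-bearing ribosomes, and k covers rpS6 phosphorylation and detection efficiency.

Now suppose that a drug multiplies A by a factor R before fixation. Vehicle gives B + kA, whereas treatment gives B + kRA. Estimating B from the knockdown, subtracting it and dividing yields:

R = (treated − background)/(vehicle − background).

Choosing the strongest or least reversible inhibitor assumes that this keeps R at one. But the drug holds ribosomes on mRNA, while A counts regulators on ribosomes. If the regulator needs ongoing translation to stay, R can fall however firmly the ribosome is held. Emetine and prolonged, high-dose cycloheximide can both have this effect.

The procedure follows from these terms.

1. To limit disturbance, begin with cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix without delay. Run vehicle alongside to supply the denominator.
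2. Measure the regulator and phosphorylated and total rpS6. The ratio reflects retention only if epitope supply is comparable.
3. Blot phosphorylated and total eIF2α. A rise in phosphorylation marks initiation arrest, suggesting that the original state has changed.
4. Accept the treatment when R is near one and that marker remains at baseline. Failing either test, decrease dose or time, or use fixation alone.
5. In separate arms, apply puromycin and 200 µg/ml cycloheximide for one hour. A translation-dependent association should give R well below one.
6. Verify on sucrose gradients that the regulator accompanies polysomes after mild cycloheximide and departs after puromycin.

The model cannot predict R. Support comes from a single protein, does not separate dose from duration, and does not show that eIF2α phosphorylation causes the loss. Measure R afresh for brief emetine pulses, core ribosomal proteins, nascent chains or factors recruited to stalls.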